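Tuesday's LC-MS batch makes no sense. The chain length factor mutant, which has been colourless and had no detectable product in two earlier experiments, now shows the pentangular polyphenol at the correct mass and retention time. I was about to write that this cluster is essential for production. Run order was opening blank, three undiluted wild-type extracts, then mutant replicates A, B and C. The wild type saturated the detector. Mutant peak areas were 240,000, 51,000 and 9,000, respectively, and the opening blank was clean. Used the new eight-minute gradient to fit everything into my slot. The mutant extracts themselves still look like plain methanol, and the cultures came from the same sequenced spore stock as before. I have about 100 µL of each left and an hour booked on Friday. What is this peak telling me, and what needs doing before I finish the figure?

This is almost certainly carryover from the saturated wild type. The peak falls about fivefold with each injection, as expected for washout, and the short gradient may not clear such a sticky polyphenol. Your conclusion probably stands, but Tuesday's batch should stay out of the figure.

Friday's hour allows about six short runs:

1. Beforehand, ask for a long high-organic column flush and a strong needle wash. Put 30 µL of each extract into a fresh vial with an insert, and freeze the rest.
2. Inject a blank, and continue only when it is clean.
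3. Run C, B and A, in that order, with Tuesday's method and injection volume.
4. Finish with wild type diluted 1:100, then another blank.

If the mutants are clean and the diluted wild type is detected, use those traces, stating the dilution, and report the product as not detected. Complementation would make "essential" secure.

A peak in the opening blank means the system needs more cleaning or another column. If it appears only in the mutants, Tuesday's needle may have contaminated the vials, so extract fresh cultures before considering trace production. In future batches, lengthen the final wash and run wild type last.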